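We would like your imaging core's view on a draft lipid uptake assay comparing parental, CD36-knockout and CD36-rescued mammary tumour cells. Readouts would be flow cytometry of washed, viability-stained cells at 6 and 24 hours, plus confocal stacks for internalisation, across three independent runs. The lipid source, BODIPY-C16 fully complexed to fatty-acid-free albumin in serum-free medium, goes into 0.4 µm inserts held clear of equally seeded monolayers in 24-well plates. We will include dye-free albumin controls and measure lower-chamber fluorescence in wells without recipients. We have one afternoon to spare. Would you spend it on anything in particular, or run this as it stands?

Between the lipid source and the cells sits a 0.4 µm membrane, so delivery is the first thing to consider. Albumin is only several nanometres across, and BODIPY-C16 fully complexed to it should diffuse through readily. There are no large droplets or aggregates to be retained. Some dye may adsorb to plastic, and equilibration will take time, but all three lines face the same barrier. The wells without recipients already measure how much arrives.

Do the lines otherwise meet different conditions? The inserts are held clear of the monolayers, so differences in cell height or adhesion cannot alter contact with the source. Serum-free medium removes competing serum lipids, and seeding is equal. Growth could diverge by 24 hours, but flow cytometry reports fluorescence per cell, and the 6-hour measurement leaves little time for differences in number to develop.

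Could something besides uptake change brightness? Knockout cells might tolerate serum withdrawal differently, and damaged cells can accumulate lipophilic dye, but viability staining lets them be excluded. Dye-free albumin controls cover autofluorescence. CD36 could hold probe at the surface, which cytometry alone would count as uptake, but washing reduces that contribution and the confocal stacks show whether the signal is inside.

The knockout may also carry clonal changes unrelated to CD36. That is what the rescued line tests, while three independent runs show whether the pattern survives variation between preparations.

What will the result mean at these times? Signal at 6 and 24 hours reflects net accumulation, including storage and efflux, rather than an initial transport rate. Fatty acids also enter without CD36, so the knockout need not be dark. Both points shape the interpretation, but neither undermines a comparison of how much lipid the three lines acquire.

An afternoon spent testing membrane passage or surface binding would duplicate measurements already in the design. Run the assay as it stands.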